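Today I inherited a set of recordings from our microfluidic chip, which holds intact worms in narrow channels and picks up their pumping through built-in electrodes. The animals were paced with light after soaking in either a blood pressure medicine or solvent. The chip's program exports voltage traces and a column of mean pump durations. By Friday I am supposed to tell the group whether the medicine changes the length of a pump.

Most people would simply compare the exported durations. But those normally span E to R, ending when the corpus repolarizes, and on a chip the terminal bulb still finishes later. I will blind the traces, hand-mark the bulb's small r spike after R, and compare t(r) − t(E) across animals, leaving doubtful spikes unscored. That endpoint can expose otherwise hidden lengthening, as with the L-type blocker nemadipine-A in paced wild-type worms. Experience differs among labs, so I will also time grinder movements on video before calling anything unchanged.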